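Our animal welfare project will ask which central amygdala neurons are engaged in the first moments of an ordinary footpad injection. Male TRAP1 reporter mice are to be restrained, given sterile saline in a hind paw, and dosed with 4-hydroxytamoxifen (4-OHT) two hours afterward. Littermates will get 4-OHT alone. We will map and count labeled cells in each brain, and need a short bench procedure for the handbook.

1. Give 4-OHT at the planned two hours, because the acute injection response is your target. Saline-induced labeling is a nuisance when tagging formalin-activated neurons, and that work uses five hours to bring it near baseline. Here, such a wait would lose the cells you want.
2. Dose the littermates in the same session, so that they capture background labeling, including any from the drug injection.
3. Compare the groups using one count per mouse, and take the excess in paw-injected animals as the response to the procedure.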